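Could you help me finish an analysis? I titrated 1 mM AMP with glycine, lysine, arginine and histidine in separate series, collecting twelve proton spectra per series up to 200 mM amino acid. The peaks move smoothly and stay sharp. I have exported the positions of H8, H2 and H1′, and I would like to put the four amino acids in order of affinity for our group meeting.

Aim for one shared dissociation constant (Kd) per amino acid, after checking that the protons support it. Individual protons can disagree enough to reverse your order, and averaging their Kd values lets a barely moving peak distort the answer.

Your smoothly moving peaks suggest fast exchange, which this plan requires. Add any other resolved, nonexchanging protons, and note which parts of AMP go unobserved.

First fit each proton to δ = δ₀ + Δδmax·L/(Kd + L), where L is the amino acid concentration. If Kd approaches the AMP concentration P, replace L/(Kd + L) with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. Inspect each curve for saturation, because a straight line gives only Δδmax/Kd and cannot be ranked. Expose unstable fits by refitting several hundred times with varied starting values and one random point omitted. That spread understates uncertainty, so get intervals from replicates or a bootstrap.

The main decision comes next. Plot each log Kd against that proton's largest shift change. If the protons agree, or only small or nearly linear shifts stray, fit them together with one Kd, giving each its own δ₀ and Δδmax. Show the individual values alongside.

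Suspect a real conflict if large, saturating shifts leave systematic residuals in that fit, or if intervals for their log Kd differences exclude zero. Check pH, metal contamination and reference drift, and report separate apparent values if the conflict remains.

Finally, rank about 10,000 draws from the bootstrap distributions and count how often each amino acid takes each place. Repeat without each proton in turn. Present only the orders that survive as findings, and label the rest probe-dependent, naming the proton responsible. Pooling has not been validated for amino acid–nucleotide binding, so confirm any important order with another technique.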